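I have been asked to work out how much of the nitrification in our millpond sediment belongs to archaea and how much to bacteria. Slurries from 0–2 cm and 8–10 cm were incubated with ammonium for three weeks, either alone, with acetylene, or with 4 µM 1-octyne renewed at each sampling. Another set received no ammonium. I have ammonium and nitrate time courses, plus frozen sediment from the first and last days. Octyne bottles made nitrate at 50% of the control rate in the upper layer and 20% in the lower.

The usual calculation would call those percentages the archaeal shares, but it assumes that octyne stopped the bacteria. In sediment they can keep a tenth to over half of their activity, even with renewed doses. Ignoring growth, and with archaea unaffected, my ratio is R = a + f(1 − a), where a is the archaeal share and f is the surviving fraction of bacterial activity. So I have two upper bounds, and the depth difference could lie entirely in f.

My first job is qPCR of bacterial and archaeal amoA in all the frozen samples. If bacteria multiplied under octyne while nitrate accumulated, inhibition was incomplete, assuming they grow only by oxidizing ammonia. If archaea grew just as well under acetylene, their growth probably had another source.

I will take rates from nitrate, since nitrogen released by the mud hides some ammonium consumption.

If bacteria escaped, I will fit all four treatments together, one layer at a time, giving each group these equations:

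r = f × vmax × B × C/(K + C)

dB/dt = Y × r − k × B

Here vmax is the maximum rate per cell, B cell density, C ammonium, K half-saturation, Y yield and k decay. I will assume three amoA copies per bacterium and one per archaeon. I will fix f at one without inhibitor and zero with acetylene, and estimate the bacterial value under octyne. The summed rates give nitrate production. Ammonium release, assimilation and independent archaeal growth go in if needed.

The fit will be Bayesian, with literature priors, logged nitrate and gene counts, and extra weight on scarce measurements. Integrating each group's uninhibited rate gives its share. I must distrust poor fits and flag parameters that just repeat their priors.

Comammox needs its own assay. Why octyne sometimes fails is untested, so next time I will also run several doses. For now, my column heading is "octyne-resistant nitrification, possibly including bacteria."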